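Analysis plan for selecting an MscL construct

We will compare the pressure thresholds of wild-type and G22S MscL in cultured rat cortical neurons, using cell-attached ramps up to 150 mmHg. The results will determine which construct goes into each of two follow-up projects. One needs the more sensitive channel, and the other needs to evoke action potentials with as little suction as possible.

Each threshold arises when suction stretches the patch enough to evoke one of two responses. Partial responses consist of small bursts, whereas full responses are larger, carry less noise and terminate sharply on release. Both variants reach partial threshold just short of our pressure limit, but G22S reaches full threshold roughly 50 mmHg before wild type. Using first sweeps or undivided averages could therefore produce a false tie.

A pilot of about ten identical ramps on a few patches per variant will set the recording length. Late sweeps will be retained, because partial responses often appear to yield to full ones, although that sequence has only been noted in passing.

An analyst unaware of construct will classify each waveform. Cells will be the replicates, with separate means for each response type. We will report patches lacking full responses and cross-check full thresholds in excised patches.

Spikes accompany only partial currents under about 50 pA, so a lower full threshold need not mean easier firing. We will select the sensitive channel on full thresholds, and the stimulation construct on partial responses and directly recorded spiking.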